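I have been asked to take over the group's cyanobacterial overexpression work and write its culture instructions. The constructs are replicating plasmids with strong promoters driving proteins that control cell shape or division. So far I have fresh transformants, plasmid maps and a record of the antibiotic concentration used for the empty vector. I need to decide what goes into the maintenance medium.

I can't simply copy the vector's dose. Heavy selection may enrich cells with more plasmid and therefore lethal amounts of protein, so I should be ready to use roughly tenfold less. For kanamycin normally used at 50 µg/ml, that means low single digits.

Thresholds will vary, so I'll halve the dose stepwise to about one thirty-second for each strain and passage every culture several times. A first flask can tolerate around four times what later ones survive. I'll accept a dose only if growth continues, the plasmid persists and spun samples show no blue or pink supernatant from lysis.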